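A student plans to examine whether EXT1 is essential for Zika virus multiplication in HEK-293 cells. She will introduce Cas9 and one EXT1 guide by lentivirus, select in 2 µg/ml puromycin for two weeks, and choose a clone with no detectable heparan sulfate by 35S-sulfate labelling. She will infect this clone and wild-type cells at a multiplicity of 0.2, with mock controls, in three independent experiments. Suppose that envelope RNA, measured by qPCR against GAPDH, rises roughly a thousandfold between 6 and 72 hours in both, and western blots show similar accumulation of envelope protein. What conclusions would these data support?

The tempting conclusion is that Zika multiplies without EXT1, so I ask how that could be wrong with every control looking fine.

Cas9 could have disrupted other genes, particularly with one guide, prolonged expression and a single clone. That would worry me if infection had fallen. Here, though, an off-target edit would have to bypass an otherwise essential function and restore growth to roughly the wild-type level. Such a coincidence is very unlikely, although clonal differences could mask a modest effect.

Could the clone retain EXT1 activity? Sulfate labelling measures the product of the pathway, so it does not prove that the protein is absent. But EXT1 is required for heparan sulfate polymerisation, and undetectable product after targeting it is strong evidence of functional loss. A few unedited cells would hardly supply normal amounts of envelope protein. Sequencing the alleles would address the narrower possibility that an altered protein retains some unrelated function.

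Could the signal be leftover inoculum? That might contribute at 6 hours, but it cannot increase a thousandfold, and envelope protein accumulates too.

I would conclude that EXT1-dependent heparan sulfate synthesis, and very probably EXT1 itself, is not essential for Zika multiplication in HEK-293 cells under these conditions. The data leave room for small effects on attachment or early kinetics, and for different requirements in other cells. Claiming equal yields of infectious virus would require titration, but the main conclusion is supported.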